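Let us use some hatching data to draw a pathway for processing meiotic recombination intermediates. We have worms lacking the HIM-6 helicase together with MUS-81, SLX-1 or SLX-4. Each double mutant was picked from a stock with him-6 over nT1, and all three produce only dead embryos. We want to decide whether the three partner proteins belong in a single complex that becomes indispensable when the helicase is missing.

A hasty model would make all three partners equally indispensable, and it would hide a real distinction. Those matching zeros share a parental balancer, which can influence apparent viability even in animals that no longer carry it.

With the chromosome I mutation over hT2 and him-6 homozygous, expect about 15–20% viability for mus-81; him-6 and slx-1; him-6. By contrast, slx-4; him-6 consistently gives no viable progeny. Your model must allow some survival without either nuclease, and hatching alone cannot establish a physical complex.

So before drawing arrows, rebuild the two nuclease doubles over hT2, and confirm the remaining zero through a different balancer. Pick first-generation homozygous L4s and calculate the fraction of their eggs that hatch. Compare this with the product of the single-mutant viabilities, about 36% for either nuclease double. The interaction remains, but it is partial.

Nobody knows why the routes differ, and genetic background has not been ruled out. Report both, then base your model on the estimate supported by a second allele and by genotyped lines that propagate without a balancer.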